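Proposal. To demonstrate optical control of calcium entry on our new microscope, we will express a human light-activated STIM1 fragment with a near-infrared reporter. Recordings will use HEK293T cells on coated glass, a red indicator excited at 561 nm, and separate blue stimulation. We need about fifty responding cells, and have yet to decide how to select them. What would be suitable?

Review. Readers may fear that imaging will trigger the actuator early, but your yellow-green excitation leaves its blue-light sensor alone.

I did consider the tool's reliance on a channel furnished by the host, since conspicuous cells can then contain more activator than their channels can usefully accommodate. That is probably why bright HIT-T15 β-cells respond less than dim ones, and why adding matching Orai evens out their responses.

For this to spoil a demonstration, the host's own channels would have to be inadequate for the expressed fragment. You are using HEK293T, in which nearly every expressing cell responds and extra Orai1 brings no benefit. The ordinary method will therefore serve. Transfect the fragment alone, choose healthy, clearly reporter-positive cells, take a baseline, and measure the rise after about 100 seconds of stimulation.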